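A mass spectrometrist might assume that salt will keep a protein compact, as it can appear to do for folded ones. Yet a disordered chain held together by opposite charges loosens when surrounding ions shield them. An abundant additive can thus reshape what it surrounds, and its effect depends on the material.

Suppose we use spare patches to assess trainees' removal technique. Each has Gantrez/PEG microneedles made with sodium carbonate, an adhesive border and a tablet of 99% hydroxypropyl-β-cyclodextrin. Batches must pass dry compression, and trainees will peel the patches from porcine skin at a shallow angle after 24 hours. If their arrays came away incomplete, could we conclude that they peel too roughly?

Every patch exposes the material being scored to one concentrated additive, and at such levels weak interactions can change how a structure holds together. The cyclodextrin stands where the salt did, and the gel where the protein did, though nothing implies charge screening here. We could blame trainees for damage that began before they touched the patch.

Tablets rich in this cyclodextrin can cause Gantrez/PEG to lose tips in skin by 24 hours, even when it is strong dry. The reason is unconfirmed. Salt can be omitted, but working patches need their solubiliser, so check the pairing and change the gel:

1. Have each trainee peel matched cyclodextrin and glucose patches after 24 hours.
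2. Inspect arrays and sites under magnification before wiping, and record the percentage of tips missing.
3. If glucose patches also break, review curing, swelling and handling.
4. If only cyclodextrin patches break, switch to citric-acid-crosslinked PVA/PVP, which withstands these tablets, and repeat the assessment.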